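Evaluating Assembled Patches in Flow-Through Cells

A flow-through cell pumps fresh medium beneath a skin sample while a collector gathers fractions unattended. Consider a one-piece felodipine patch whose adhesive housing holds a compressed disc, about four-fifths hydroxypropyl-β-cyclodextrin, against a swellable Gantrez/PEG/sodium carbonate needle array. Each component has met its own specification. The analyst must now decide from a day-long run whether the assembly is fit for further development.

The collected fractions cannot settle this question, because drug may reach them from a patch that leaves fragments behind. As the disc dissolves, concentrated cyclodextrin contacts the gel, and Gantrez/PEG tips can detach within the day. Separate component specifications miss this because they never bring the wet materials together.

Qualify the array and disc as a pair. Mount complete patches on skin for the intended wear period, together with otherwise identical patches containing glucose in place of cyclodextrin. On dismantling each cell, inspect the needles and unwiped skin microscopically. Regard plugs in the pores as possible tips and compare their positions with blunted needles. Divide the number of tipless needles by the starting number and multiply by 100 for each cell.

Damage in both groups suggests faulty curing, swelling or handling. Damage confined to cyclodextrin patches calls for another hydrogel, with citric-acid-crosslinked PVA/PVP the first choice. Intact removal takes precedence over flux. The supporting evidence is slight and the onset unknown, so shorter wear requires its own check.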